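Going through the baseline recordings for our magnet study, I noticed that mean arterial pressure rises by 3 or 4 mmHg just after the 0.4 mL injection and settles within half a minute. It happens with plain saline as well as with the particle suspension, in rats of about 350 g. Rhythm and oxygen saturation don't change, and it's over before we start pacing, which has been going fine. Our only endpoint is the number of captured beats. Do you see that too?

That small rise is a normal response to a bolus, and nothing is wrong. A 350 g rat has roughly 22 mL of blood, so 0.4 mL adds nearly 2%, enough to briefly increase venous return and stroke volume. Getting the same rise with saline points to the volume itself.

Since it settles before pacing, with rhythm and saturation unchanged, it shouldn't affect your count of captured beats. Keep the injection volume and speed consistent, and carry on as you are.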